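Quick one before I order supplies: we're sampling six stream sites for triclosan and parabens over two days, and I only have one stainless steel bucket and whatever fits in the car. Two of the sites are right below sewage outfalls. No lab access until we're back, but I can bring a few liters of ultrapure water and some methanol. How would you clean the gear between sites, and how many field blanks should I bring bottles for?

Bring bottles for four blanks: one field blank and one bucket rinse blank per day, plus a spare pair. Fill sample bottles directly from the stream where possible, and visit the outfalls last. When you need the bucket:

1. Wipe off solids and rinse with about 150 mL of ultrapure water.
2. Rinse twice with 50 mL of methanol, collecting the waste.
3. Rinse again with ultrapure water and cover with foil.
4. Rinse three times with water at the next site, emptying downstream.

Take one rinse blank after cleaning between the outfalls. Four 500 mL blanks plus rinses need about 4 L of water, or 6 L if your samples are 1 L. Keep everything on ice, wear fresh nitrile gloves, and avoid lotions, wet wipes and antibacterial soap, which can contain your analytes.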